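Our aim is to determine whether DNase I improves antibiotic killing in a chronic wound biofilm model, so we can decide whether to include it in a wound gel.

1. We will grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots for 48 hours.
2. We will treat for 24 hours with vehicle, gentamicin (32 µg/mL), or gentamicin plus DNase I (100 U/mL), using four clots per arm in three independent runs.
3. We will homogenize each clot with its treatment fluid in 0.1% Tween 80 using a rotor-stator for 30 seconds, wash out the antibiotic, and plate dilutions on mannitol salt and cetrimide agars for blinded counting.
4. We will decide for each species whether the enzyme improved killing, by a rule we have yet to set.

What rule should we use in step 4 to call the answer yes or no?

A tenfold drop in colonies relative to gentamicin alone is the natural threshold, and the replication looks adequate for it. If clots scatter by about 0.4 log, four per arm give an uncertainty of roughly 0.3 log on each run's difference. Washing deals with antibiotic carryover, and homogenizing the fluid with the clot prevents released bacteria from being scored as dead.

What bothers me is whether a colony represents the same number of survivors in both arms. A rotor-stator has a gap of hundreds of micrometres, and 30 seconds could easily leave clusters 5 to 10 µm wide. Each can hold tens to hundreds of bacteria yet produce one colony. Tween will not cut the DNA or fibrin holding them together, and S. aureus clumps especially well in plasma.

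Only one arm receives an enzyme that may loosen those clusters. If gentamicin alone leaves a million survivors in groups of ten, I count a hundred thousand colonies. If adding DNase kills 90% of those survivors and separates the rest, I again count a hundred thousand. A real tenfold benefit has vanished. I cannot say that the bias will be this large, but it needs only modest clumping, and neither blinding nor replication removes it. The main risk is wrongly dropping the enzyme from the gel.

The missing arm with DNase alone concerns me less. It would help explain a benefit, but the formulation decision rests on whether the combination beats gentamicin.

I would therefore amend step 3 before applying any rule. After washing out gentamicin, give every homogenate the same brief digestion with DNase and a fibrin-degrading enzyme such as plasmin, and confirm by microscopy that all arms are similarly dispersed, mostly to single cells and pairs. Then call yes for a species if the combination averages at least one log fewer CFU per clot than gentamicin alone, with a 95% interval across the three run differences that excludes zero. Call no if the interval excludes a one log benefit, and otherwise call it unresolved.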